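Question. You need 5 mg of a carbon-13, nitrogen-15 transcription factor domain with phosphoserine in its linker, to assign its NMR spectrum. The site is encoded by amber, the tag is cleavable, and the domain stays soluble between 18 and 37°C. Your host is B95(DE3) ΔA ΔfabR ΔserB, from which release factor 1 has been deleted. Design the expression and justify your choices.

Model answer. The goal is stated as a mass, but mass does not record how a product was formed. Wherever an alternative mechanism can sustain an output, the intended mechanism gets too much credit. Thus yeast mothers retain protein aggregates even without mitochondrial fission, because fused mitochondrial nets hold them back by different means.

In this host, an amber codon that misses phosphoserine is read by near-cognate tRNAs instead of terminating translation. Optimising for milligrams would count those chains as successes, and the spectrum assigned could belong mainly to a glutamine variant.

It is an empirical finding that high-density labelling does not transfer to this strain: yields look good, but as much as 90% can lack phosphoserine. I would therefore grow a non-inducing starter overnight and dilute it 1:100 into complete labelled medium, such as Celtone complete, at 100 mL per 500 mL baffled flask. I would add 1 mM IPTG at OD600 0.6–0.8 and express at 37°C, aiming for 80–90% phosphorylation. Because sites may vary, an unlabelled pilot assessed by Phos-tag gel would set the scale, and I would verify the final sample by mass spectrometry.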